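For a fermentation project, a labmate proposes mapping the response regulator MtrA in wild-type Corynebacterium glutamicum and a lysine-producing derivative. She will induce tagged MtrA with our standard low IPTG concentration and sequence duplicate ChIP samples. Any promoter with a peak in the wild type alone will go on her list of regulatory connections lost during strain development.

Some of those connections could be intact. A single low induction can disguise shared sites as strain-specific for CovR in group B Streptococcus, and she should allow for that here.

I would add a higher IPTG dose for both strains, plus untagged and uninduced controls. She should measure MtrA abundance on Westerns and phosphorylation on Phos-tag gels. Under identical cutoffs, a site passing in each strain at either dose is retained. She should then compare enrichment locus by locus, treating promoters and other sites separately. A deficit might come from phosphorylation, protein level or ChIP recovery.

Is the second dose sure to work? No. It narrows the gap for plasmid-expressed CovR growing exponentially in rich medium, but it can add background. Phosphorylation differences can obscure sites in either strain, and recovery of those favored by low phosphorylation is unsettled. Results also vary across labs, so she should check MtrA by ChIP-qPCR at sequence-identical sites.

She should use both doses and list losses only after examining phosphorylation, deletions and sequence changes.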